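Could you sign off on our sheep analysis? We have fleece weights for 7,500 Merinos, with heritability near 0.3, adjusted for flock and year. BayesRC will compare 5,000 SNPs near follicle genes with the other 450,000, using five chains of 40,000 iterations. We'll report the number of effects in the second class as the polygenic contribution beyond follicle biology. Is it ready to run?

I paused at your last step, which treats the place where a model puts a weak signal as the place it came from. When many correlated predictors explain the data about equally well, a large category can acquire effects just by offering more candidates.

Your remainder is ninety times the size of the follicle class and includes its linked neighbours. Any transfer to them would understate follicle enrichment and exaggerate the role of other biology. All five chains could agree on that mistaken split.

In simulated cattle, an annotation containing every causal variant can leave hundreds or thousands of mostly tiny effects fitted outside. For Merinos this is a suspicion, and outside effects might also be partly or wholly real. Add one stage before interpreting them. Generate phenotypes from your 7,500 genotypes at heritability 0.3, keeping the same classes, first with all causal variants in the follicle class and then with growing shares elsewhere. Refit replicates and report every scenario that matches your table of counts by class and component. If the follicle-only scenario matches, drop the claim that the counts show a contribution beyond it.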